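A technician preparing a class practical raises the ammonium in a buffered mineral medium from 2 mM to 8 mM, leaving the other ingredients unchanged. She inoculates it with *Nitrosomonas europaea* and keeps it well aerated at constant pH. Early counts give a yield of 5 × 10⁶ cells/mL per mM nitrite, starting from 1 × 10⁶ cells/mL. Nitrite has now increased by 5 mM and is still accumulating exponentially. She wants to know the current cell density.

**1. When can extra ammonium make nitrite exaggerate growth?**

Pyruvate-dependent archaea such as *Nitrososphaera viennensis* can exhaust their peroxide scavenger and stop multiplying while still producing nitrite. They should receive at least half as much pyruvate as ammonium, in moles.

**2. Does that concern apply to her culture?**

It does not. *N. europaea* is a bacterium with its own catalase, and it grows without added pyruvate.

**3. What density should she report?**

She should use her calibration as usual: 1 × 10⁶ + (5 × 5 × 10⁶) = 2.6 × 10⁷ cells/mL.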